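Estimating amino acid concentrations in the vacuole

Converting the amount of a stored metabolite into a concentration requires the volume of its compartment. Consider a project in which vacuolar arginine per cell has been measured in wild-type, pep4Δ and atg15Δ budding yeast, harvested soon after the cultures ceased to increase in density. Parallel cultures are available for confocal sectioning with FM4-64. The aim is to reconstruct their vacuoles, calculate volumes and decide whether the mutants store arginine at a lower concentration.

The customary approach is to chase every sample for 30 minutes and reconstruct whatever is red, but in cultures of this age much of the dye is still on its way. Early stationary wild type needs some 3 hours to deliver it. The two mutants are slower, and frequently retain label in the plasma membrane and in puncta at that point. Tracing puncta underestimates volume, while tracing the cell surface overestimates it. Either error passes into the concentration and can differ by genotype.

1. Set the imaging age to match the metabolite harvest. About 32 hours from OD600 0.2 is a reasonable early stationary point in synthetic glucose medium with casamino acids at 30 °C, subject to your growth curves.
2. Prepare cell-free medium from each culture for the pulse, washes and chase. Fresh nutrients can interfere with the uptake of membrane proteins into the vacuole.
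3. Stain with 2 µM FM4-64 for 5 minutes and wash.
4. Determine the chase for each strain separately, as this is the decisive step. Begin with 3 hours at 30 °C and extend the mutants to 4 and 5 hours.
5. At each time, count cells with a distinct rim, verified by transmitted light, and cells with surface or punctate dye. Accept the shortest interval that reliably reveals the vacuole.
6. Offset the pulses so that all samples finish at the same age. Include wild type at the longest interval to reveal any effect of the wait itself.
7. If delivery remains incomplete, report the affected fraction and obtain outlines from transmitted light or another marker. Validate protein markers, because many move into the lumen at this stage.
8. Divide vacuolar arginine per cell by mean total vacuolar volume per cell. Femtomoles divided by femtolitres gives moles per litre.

The delays are unexplained and the evidence is sparse and qualitative. Neither more time nor more dye is known to guarantee clean mutant labelling, so repeat step 5 whenever the medium or strain background changes.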